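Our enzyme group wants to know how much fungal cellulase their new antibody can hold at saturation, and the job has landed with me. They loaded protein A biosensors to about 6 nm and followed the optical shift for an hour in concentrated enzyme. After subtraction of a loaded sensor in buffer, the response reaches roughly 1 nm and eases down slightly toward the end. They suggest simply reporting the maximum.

That late sag bothers me. If binding cellulase makes this antibody let go of protein A sooner, the maximum merely marks where shedding catches up with binding. The buffer sensor contains no complexes and cannot report their loss. With this load, losing five percent costs about a third of the response.

I will extend the recording to two hours, using equal loads in the strongest cellulase solution, an unrelated protein and buffer, plus an unrelated antibody in cellulase. Extra downward slope in the raw trace, confined to the true pair, would point to induced shedding. Either way, I want a covalently coupled comparison on amine-reactive sensors, and that will supply the answer if shedding shows up.

If they insist on modeling the old data, I can approximate it as S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t). Rm is the loss-free amplitude, L the load, kloss the complex release rate, D the reference decline and C the enzyme concentration. I would fix koff from covalent data. Starting guesses sway this fit, so it serves only for comparisons.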